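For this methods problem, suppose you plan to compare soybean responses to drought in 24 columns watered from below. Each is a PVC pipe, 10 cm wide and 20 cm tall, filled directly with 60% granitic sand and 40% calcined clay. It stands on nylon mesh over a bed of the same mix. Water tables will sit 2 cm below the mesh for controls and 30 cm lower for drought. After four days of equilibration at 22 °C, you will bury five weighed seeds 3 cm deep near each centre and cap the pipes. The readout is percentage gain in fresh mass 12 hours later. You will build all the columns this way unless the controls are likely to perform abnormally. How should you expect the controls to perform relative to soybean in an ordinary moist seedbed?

The controls depend on water reaching the seeds and then entering them at an ordinary rate. The seeds lie 20 − 3 = 17 cm above the mesh and 17 + 2 = 19 cm above the water table. At roughly 0.1 kPa per centimetre, the equilibrium matric potential is 19 × −0.1 = −1.9 kPa. That is wetter than typical field capacity, but the difference is negligible to a dry seed, whose own potential is tens of megapascals below zero.

The mesh could interrupt the supply, but it sits only 2 cm above free water, with the same mix on both sides, so a capillary break is unlikely. The climb above it is less certain, because grain size is unstated and very coarse sand may not lift water 19 cm. However, finer sand and the porous clay both wick water, and they have four days to do so. Demand is also small: five seeds of about 0.2 g need roughly 5 × 0.2 = 1 g of water even to double their mass. Capping limits evaporation while they take it up.

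The opposite possibility is that so shallow a water table leaves the mix short of air. That could matter for roots over days or weeks, but this coarse mix should hold some air at seed depth. Moreover, mass gain during the first 12 hours is mainly physical hydration, which occurs even in dead seeds and requires no oxygen.

Calcined clay can bind nutrients, but imbibing seeds need none from outside, and its dissolved salts should be far too dilute to oppose uptake. The pipe cannot confine roots that have not yet emerged, and central placement keeps the seeds away from any gaps along the wall. Chilling injury is not a concern at 22 °C.

The controls should therefore imbibe about as they would in an ordinary moist seedbed, gaining very roughly 80 to 120% in mass, depending on the seed lot. Confidence is fairly high, with wetting of the upper mix the main uncertainty. Build all the columns as planned, confirming at sowing that the control mix is damp at 3 cm.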